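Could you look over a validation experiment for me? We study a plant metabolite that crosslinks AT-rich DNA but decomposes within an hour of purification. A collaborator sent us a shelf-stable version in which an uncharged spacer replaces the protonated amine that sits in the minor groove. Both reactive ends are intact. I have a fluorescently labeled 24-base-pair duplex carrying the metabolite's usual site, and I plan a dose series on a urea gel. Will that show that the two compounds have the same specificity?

Run both compounds on a panel that includes sites the metabolite rejects, and be prepared for their preferences to run in opposite directions.

Your amine probably does two jobs. It holds the molecule in the electronegative AT-rich groove, and it keeps it out of grooves containing guanine amino groups. The spacer gives up both. Nothing makes the resulting shift stop at a tie, because the remaining scaffold has preferences too. Your planned gel could be nearly blank even though the compound crosslinks GC-centered DNA well.

First, confirm that your duplex has only one candidate site, as overlapping ones exaggerate yield. Make variants with one and with two GC replacements in the center, at the reacting positions and in the flanks. The doubles matter because singles may be tolerated.

Next, test fresh metabolite and the stable version on every variant, in the same buffer and at the same pH if you can. Find each compound's best substrate, reduce exposure until that reaction is well short of its plateau, and use that exposure throughout its panel.

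For each lane, compute X/(X + U), where X and U are the crosslinked and uncrosslinked band intensities. Compare the order of substrates for each compound, since decomposition makes their doses unequal.

Then heat the products to depurinate them, cleave with piperidine, and identify the modified bases by sequencing gel or mass spectrometry. Do this for apparently negative samples too, as they may hold single-strand adducts. Measure the intact crosslinked duplex's mass gain as well, though isomers will look identical.

Claim shared specificity only if the order, the rejected sites and the modified bases all agree. Reversal has little direct evidence behind it, and structural reasoning explains GC tolerance better than GC preference, so let the panel decide.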